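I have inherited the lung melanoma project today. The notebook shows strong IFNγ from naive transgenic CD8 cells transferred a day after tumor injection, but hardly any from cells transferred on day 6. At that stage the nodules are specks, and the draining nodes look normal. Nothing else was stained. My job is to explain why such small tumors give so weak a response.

Most people would inject more tumor cells, reasoning that specks release too little antigen. But IFNγ alone cannot tell me whether the T cells saw anything. Small established nodules can supply ample antigen and still leave responders incompletely differentiated. The strong early result is probably an artifact of dying injected cells, so I will keep it just as a positive control.

The missing measurement is CD69 at 24 hours. I will add it for transfers on days 1, 6 and 14, alongside unchallenged recipients. Matched mice will give me dye dilution and IFNγ five days after transfer, with five hours of peptide restimulation. Baseline CD69 would support ignorance. Normal induction and division without IFNγ would point to stalled differentiation, provided IL-4, IL-5, IL-9, IL-10 and IL-17 are also absent.

Normal-looking nodes could hide tumor, so I need quantitative PCR at transfer and harvest, calibrated with spiked cells. I also want a stable, noninvasive line. The same defect there would mean that neither invasion nor continued growth is required. Not every lab sees this pattern, so I must check it before writing it up.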